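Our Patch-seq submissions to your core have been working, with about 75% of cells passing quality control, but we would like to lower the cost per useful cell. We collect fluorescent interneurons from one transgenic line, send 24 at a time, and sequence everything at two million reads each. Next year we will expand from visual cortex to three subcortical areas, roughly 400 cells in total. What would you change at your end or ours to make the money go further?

I'd sequence less deeply, screen cells before making libraries, and run larger batches. A 75% pass rate is respectable for Patch-seq, so keep your collection protocol. For the expansion, the biggest avoidable expense would be collecting the wrong cells.

1. Validate the line in each new area first. A line that is selective in visual cortex may label other types subcortically, including projection neurons. Check markers in sections from two or three mice, then pilot 16 to 24 cells per area. If fluorescent cells are much sparser than the stained population or sit apart from it, they may be a different type, so review the pilot's firing patterns and transcriptomes before collecting more. If they aren't the cells you want, use a broader Cre driver for that class there.

2. Aim for 500,000 to one million reads per cell, which is usually enough to assign types against a reference. We can first downsample your existing data to 250,000, 500,000 and one million reads to see where assignments change. If you need scarce transcripts, we can resequence selected libraries.

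3. Let us stop failures at the cDNA stage. Your previous yields and size traces can set the cutoff. At your current rate, about 100 of 400 cells will fail, and many could be caught before library preparation. Recheck the cutoff in each area so it doesn't exclude small cells.

4. Store lysates at −80°C and submit 96-well batches, with a few blanks and RNA controls. Pooling plates with unique dual indexes spreads the run cost. Mix areas and animals across plates so that batch effects don't resemble anatomy.

5. Pilot smaller library reactions with us. Quarter-volume tagmentation commonly works, and we can test it on leftover cDNA without risking new cells.

6. Record nucleus retrieval and recording quality for every cell. Recovering the nucleus is one of the best predictors of success, and cells with unusable recordings are rarely worth submitting.

Preparation often costs more than the reads, so quartering the depth won't quarter the bill. Send us the line name and target areas, and we can compare the options per usable cell. If you need 400 passing cells, budget for about 535. Where you only need a census of types, sorted cells or nuclei on a droplet platform are much cheaper per cell.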